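Fluorescent tagging in isolated leaf cells is meant to reveal where a chloroplast protein belongs. After a dark incubation, however, a protein of the internal membranes can remain in the surrounding fluid, probably because insertion needs a gradient generated by light. In general, successful synthesis does not ensure arrival.

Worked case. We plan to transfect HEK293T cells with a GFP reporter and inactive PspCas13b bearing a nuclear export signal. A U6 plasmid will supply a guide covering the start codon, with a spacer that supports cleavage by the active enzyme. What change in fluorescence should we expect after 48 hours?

This plan also assumes that whatever is made will reach its post, and anything stranded will look inactive. The guide corresponds to the leaf protein, the nucleus to the fluid, and the cytoplasm to the membranes. Expect anything from no repression to partial repression, which could wrongly suggest that bound Cas13 cannot obstruct ribosomes.

U6 guides stay mostly nuclear, whatever tag the protein carries. Unlike the leaf cells, these need a new construct. Keep the protein, and obtain capped, exported guides from the human U1 promoter. Begin the transcript with adenosine, followed by the 30-nucleotide spacer and direct repeat. Omit the Sm site and stem-loop 4, and finish with the native downstream region and 3′ box.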